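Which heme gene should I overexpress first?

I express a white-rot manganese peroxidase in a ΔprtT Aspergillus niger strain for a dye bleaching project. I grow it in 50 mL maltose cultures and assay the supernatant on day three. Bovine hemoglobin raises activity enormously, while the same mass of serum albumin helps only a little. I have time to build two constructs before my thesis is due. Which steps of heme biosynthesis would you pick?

Best answer: Reading this as heme limitation could waste both constructs. Albumin reproduces little of hemoglobin's benefit, yet heme-free soy protein or skim milk can match it, even without prtT. Hemin may do nothing.

Before cloning, set up flasks with no supplement, fresh hemin, 5 g/L soy protein, 7.5 g/L skim milk, and soy plus hemin. Include hemoglobin at matching protein doses, and put 5 g/L casamino acids in everything to help exclude simple nutrition. Autoclave the soy and milk as 50 g/L stocks for 15 minutes. Filter the hemoglobin, since autoclaving it can cost half your titre or more.

Assay daily for four days and subtract medium blanks. For each day, calculate (soy or milk − unsupplemented)/(hemoglobin − unsupplemented). A value near or above one means you do not need added heme, so keep the protein and aim your constructs at proteolysis or secretion. Choose heme genes only if hemin helps, alone or with protein.

Labs disagree on this, and hemin does help in some hands, so let your own flasks decide.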